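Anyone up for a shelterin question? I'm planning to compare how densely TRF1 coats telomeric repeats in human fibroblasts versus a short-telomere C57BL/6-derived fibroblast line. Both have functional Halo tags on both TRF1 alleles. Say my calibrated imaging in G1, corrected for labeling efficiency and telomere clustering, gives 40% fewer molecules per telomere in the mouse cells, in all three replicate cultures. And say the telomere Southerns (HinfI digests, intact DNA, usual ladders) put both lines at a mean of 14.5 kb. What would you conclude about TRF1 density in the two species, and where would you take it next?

The imaging counts TRF1 molecules per telomere, and the Southern measures the length of terminal restriction fragments. Density requires molecules per kilobase of telomeric repeat, so how well does each measurement supply its half of that ratio?

The count looks sound. Tagging both alleles leaves no untagged pool, G1 imaging avoids replicated telomeres, and labeling efficiency and clustering are corrected. Agreement across three cultures supports a real difference between these lines.

The length takes an extra step. HinfI cuts at the last available site before the repeats, so each fragment contains the repeat tract plus some adjoining subtelomeric and variant sequence. Intact DNA and good ladders support the 14.5 kb size, but cannot reveal how much of it is TTAGGG. Equal fragments imply equal tracts only if the adjoining segments match, and human and mouse chromosome ends have different sequences and restriction maps.

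Could that matter enough? Suppose, for illustration, that the human fragments include 3 kb of flanking DNA, leaving 11.5 kb of repeats. Identical density would require about 6.9 kb of mouse repeats and 7.6 kb of flank. That is a large flank, but repetitive DNA can lack a given restriction site over long stretches, and nothing here excludes it. A smaller excess would explain part of the gap, while a shorter mouse flank would mean you had underestimated the density difference.

I would conclude that this mouse line carries 40% less TRF1 per telomere, with density still unresolved. Next, measure the repeat tracts directly in both lines at the imaged passages, using telomere long-read sequencing that spans the subtelomere boundary through to the chromosome end, and divide the mean counts by those mean lengths.

If the mouse tracts are about 40% shorter, the result is consistent with equal coating. If they match the human tracts, the lower density is real for these lines, and TRF1 abundance and binding become worth pursuing, though one line apiece would not establish a species difference.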